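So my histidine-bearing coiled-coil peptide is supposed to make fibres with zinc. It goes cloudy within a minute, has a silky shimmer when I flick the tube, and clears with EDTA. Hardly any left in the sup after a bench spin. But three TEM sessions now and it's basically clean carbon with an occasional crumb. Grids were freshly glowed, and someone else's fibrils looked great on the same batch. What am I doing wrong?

My bet is that you have fibres, but they have bundled into clumps that never stay on the grid. A silky shimmer suggests elongated particles, and anything that pellets in a bench spin is much bigger than a single fibril. Such material probably settles out before you pipette, or leaves with the blot and washes. Your colleague's result largely clears the grids.

Before booking more TEM, assemble it directly on a glass slide, so nothing is lost to transfer or washing. Mix 5 µL each of peptide and zinc at twice their usual concentrations, add a coverslip and leave for about 15 minutes without drying. Look by differential interference contrast (DIC), phase contrast or crossed polarisers, alongside peptide alone and zinc in buffer alone, since zinc salts can precipitate. Ropes or sheaves mean bundles, whereas faceted needles or plates mean microcrystals, which also shimmer. Run EDTA under the edge to confirm that they dissolve. Scan your old grids at very low magnification too, since everything may be in a few black lumps or beside torn squares.

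For the next grids, resuspend the unspun sample with a cut tip and immediately apply 5 µL, carbon side up, because floating the grid lets bundles fall away from it. Leave it covered for five minutes, wick gently, skip the washes and stain with 2% uranyl acetate. Make a second grid after 30 seconds of bath sonication, and look for individual fibres at the frayed edges of clumps.

The other good possibility is that the preparation dissolves them. Uranyl acetate is around pH 4 to 4.5, low enough to protonate histidine and release zinc, and water washes remove zinc too. See whether a cloudy aliquot clears when brought to pH 4.5. If so, use a near-neutral stain such as methylamine tungstate, with any rinse in zinc-containing buffer. If the peptide has lysines, you can instead fix for ten minutes with 0.1% glutaraldehyde in an amine-free buffer, though large bundles may still go missing after fixation.

To get thinner fibres, slow the assembly with less zinc or a pH about half a unit lower, and make grids just as the haze appears. If they stay too thick, use SEM, while cryo-EM is the fallback for fibres that won't survive staining.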